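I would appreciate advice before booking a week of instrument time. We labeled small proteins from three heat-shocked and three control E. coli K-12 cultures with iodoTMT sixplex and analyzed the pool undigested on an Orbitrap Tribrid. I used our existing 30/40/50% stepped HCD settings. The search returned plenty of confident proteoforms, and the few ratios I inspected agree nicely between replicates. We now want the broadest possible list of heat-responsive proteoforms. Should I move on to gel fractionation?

First count how many cysteine-containing identifications have all six reporters. Expect only around a quarter. Your energies suit backbone fragmentation but release reporters inefficiently from undigested proteins, and good agreement among the surviving ratios cannot reveal what is missing.

1. Change the fragmentation before anything else. Trigger both a 25% CID identification scan and an 80% HCD reporter scan on each precursor, with energies normalized. Identifications should fall by about 30%, while the number quantified roughly doubles.
2. Forecast that number as identifications × fraction with cysteine × fraction of those with complete reporters. Using 0.4 and 0.6, every 1,000 identifications yields about 240 quantified proteoforms.
3. Set a 2 m/z isolation window and step the FAIMS compensation voltages.
4. Use FLASHDeconv to combine reporters from scans matching in deconvolved mass within 10 ppm and 30 seconds, including unidentified scans. Require cysteine and six channels.
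5. Repeat your count on a short pilot, because few energy settings have been evaluated and your optimum may differ.

Fractionate only if you still need depth. Doubling the yield that way can take seven or eight times as long.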